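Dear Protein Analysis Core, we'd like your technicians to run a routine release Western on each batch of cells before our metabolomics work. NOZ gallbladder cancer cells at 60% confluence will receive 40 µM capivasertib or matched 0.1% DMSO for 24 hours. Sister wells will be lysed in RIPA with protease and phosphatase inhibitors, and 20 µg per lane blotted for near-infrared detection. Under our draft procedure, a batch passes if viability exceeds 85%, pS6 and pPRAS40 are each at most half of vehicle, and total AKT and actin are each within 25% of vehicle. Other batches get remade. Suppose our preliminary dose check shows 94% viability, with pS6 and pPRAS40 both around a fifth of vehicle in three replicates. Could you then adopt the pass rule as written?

Your dose check would support three of the five criteria comfortably. Both phosphosignals would have to rise 2.5-fold to fail, and dead cells would have to go from 6% to 15%. DMSO is matched, so I have no concern there. At 40 µM, capivasertib may inhibit other kinases, but that affects how you interpret the metabolomics rather than whether batches are consistent.

That leaves total AKT and actin, which have narrow, two-sided limits and no results in the check you describe. Could noise alone breach them? Assuming 10% independent variation per lane, a single treated-to-vehicle ratio varies by about 14%, so an unchanged protein would fall outside your window roughly 8% of the time. Replicate lanes would largely fix that. Slower growth should not trouble actin much either, since we load equal protein.

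However, that estimate assumes the true ratio is one, and AKT is the drug's target. Capivasertib typically leaves AKT hyperphosphorylated while blocking its activity, and 24 hours allows time for feedback on its synthesis or turnover. Phosphorylation can also affect binding by some total AKT antibodies. How large a shift would matter? With the same proportional noise, a true ratio of 0.8 would fail about a third of good batches, and 0.7 would fail about two thirds. Neither good viability nor strong substrate suppression excludes a change that small. I don't know that it happens in NOZ cells, but if it does, remaking a batch would simply reproduce it, whereas finding out costs one blot.

So I would not adopt the rule as written yet, although I am confident in the viability and phosphoprotein limits. First, let us measure total AKT and actin in your three preliminary replicates, normalized to a total protein stain. If both sit comfortably within 25% of vehicle, we can adopt the rule unchanged. If AKT shifts reproducibly, we should centre its window on the observed treated value before any batch is rejected.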